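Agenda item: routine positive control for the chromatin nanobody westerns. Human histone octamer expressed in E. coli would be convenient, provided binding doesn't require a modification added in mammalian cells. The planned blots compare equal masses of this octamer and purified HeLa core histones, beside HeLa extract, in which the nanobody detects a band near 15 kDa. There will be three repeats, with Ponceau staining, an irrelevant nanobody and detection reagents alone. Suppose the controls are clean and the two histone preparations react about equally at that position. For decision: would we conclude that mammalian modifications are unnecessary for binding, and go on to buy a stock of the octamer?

The useful thing about the E. coli octamer is that it has never met a mammalian modifying enzyme. If the nanobody needed a mark added in HeLa cells, the purified HeLa histones should react and the recombinant ones should be blank or nearly so. Roughly equal signals are the opposite of that prediction, so the question is whether something else could produce them.

A bacterial contaminant near 15 kDa is conceivable, but it would have to run with the histones, bind this nanobody specifically and happen to match the HeLa signal at equal loading. That is a lot of coincidence for a purified preparation. Histones are basic and can be sticky, which is a more realistic worry, but the irrelevant nanobody and the lanes probed with detection reagents alone address that, and we are supposing both are clean. Ponceau staining would expose a large loading or transfer difference, and three repeats make a stray result unlikely.

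Saturation could make unequal signals look alike and so hide a preference for modified histone. It could not create specific binding to a protein that lacks an essential mark, though, and you are only claiming that modifications are unnecessary. Similarly, the core histones run close together, so the blot may not tell you which one carries the epitope, but the octamer supplies all four. Neither an affinity comparison nor epitope mapping would change the purchase.

A chromatin nanobody might also recognize a folded nucleosome surface that disappears in SDS. Here it already detects a band in blotted extract, and the supposed result shows that it detects purified histones under the same conditions. Binding to native chromatin could have other requirements, but you want a control for westerns, and you will have tested that exact material in that exact application, beside the sample it is meant to accompany.

On that result, I would conclude that mammalian modifications are unnecessary for binding on these blots, and buy the stock of octamer without further testing.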